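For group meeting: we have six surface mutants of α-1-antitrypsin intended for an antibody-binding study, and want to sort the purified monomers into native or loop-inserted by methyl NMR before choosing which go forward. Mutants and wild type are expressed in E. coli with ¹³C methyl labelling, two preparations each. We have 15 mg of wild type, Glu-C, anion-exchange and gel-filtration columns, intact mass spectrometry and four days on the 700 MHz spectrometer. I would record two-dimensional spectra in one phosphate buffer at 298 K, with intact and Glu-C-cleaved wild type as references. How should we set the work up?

We need references that differ in the way our mutants might. Glu-C cuts the exposed reactive loop, which then inserts into sheet A and should shift methyl peaks across the core. An intact, loop-inserted monomer would probably be latent, so it would differ from cleaved protein around the cut and strand 1C. Even so, both have the expanded sheet, and we can be reasonably confident of sorting them from native without spending wild type on a latent preparation. Surface substitutions should mostly move nearby peaks, leaving the overall pattern readable.

Phosphate lets Glu-C cut after aspartate as well as glutamate, but the folded core should resist, and mass spectrometry will reveal extra cuts. Polymerization should be slow at 298 K. Fourteen intact samples and a cleaved reference, at an hour or two each, fit comfortably into four days.

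What happens to the protease afterwards is more worrying. Antitrypsin is a substrate for Glu-C and does not effectively trap it, so the enzyme stays active. It is also acidic and not much smaller than antitrypsin, so neither column guarantees its removal. A trace would matter little in the cleaved reference, but carried through a shared column, concentrator or NMR tube, it could convert a native mutant into exactly the form we are screening for. Both preparations could be affected and agree convincingly. We cannot say that carryover is likely, but it would make us discard a good mutant.

We will use the planned buffer and references, purifying every intact sample before digesting a few milligrams of wild type, whose concentrator and tube stay separate. We will also take an intact mass of each sample after its spectrum. Native-pattern mutants go forward, full-length inserted ones are set aside as probably latent, and clipped ones are remade before we judge them.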